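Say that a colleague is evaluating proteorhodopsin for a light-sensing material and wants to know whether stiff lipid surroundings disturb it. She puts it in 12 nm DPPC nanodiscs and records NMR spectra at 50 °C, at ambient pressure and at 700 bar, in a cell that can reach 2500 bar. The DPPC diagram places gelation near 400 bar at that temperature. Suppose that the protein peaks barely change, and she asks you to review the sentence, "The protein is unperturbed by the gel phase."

The sentence depends on the discs being gel at 700 bar, and the only support for that is a diagram of lipid without protein. An embedded protein can delay gelation in nanodiscs by hundreds of bar, which would be enough to use up her 300 bar margin. Whether proteorhodopsin does so in DPPC is an open question, and no correction from another system can settle it. She should locate the transition in her own preparation, as follows.

1. Make empty discs with the same lipid, scaffold and buffer as the loaded ones. Begin at ambient pressure and at a temperature where both are fluid, trying 50 °C first.

2. Take each sample upward in steps of 100 bar. Hold for 15 minutes at every step, then collect a one-dimensional proton spectrum. Continue well past 700 bar, within the cell's rating.

3. Graph the acyl-chain proton intensity against pressure. Gelation appears as a sigmoidal loss of signal, with the midpoint at the inflection. Gradual fading is not enough to assign a phase.

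4. If no inflection appears, change the temperature and repeat. Signals that remain strong throughout call for cooling, while signals that are already weak at the start call for warming.

5. Compare the midpoints at the same temperature. If they are the same, she may use the empty-disc value there. Otherwise, the curve from the proteorhodopsin discs sets the boundary.

Should 700 bar prove to be beyond the loaded discs' drop at 50 °C, her existing spectra do compare mostly fluid with mostly gel surroundings. Should it lie before or within the drop, she needs a new protein spectrum at a pressure past it.

The review should ask for this lipid series. Until she has it, she should leave the phase unassigned and write, "The protein spectrum changes little between ambient pressure and 700 bar at 50 °C."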